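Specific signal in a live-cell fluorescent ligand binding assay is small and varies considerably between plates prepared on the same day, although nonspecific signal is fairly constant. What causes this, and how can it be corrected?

The likeliest cause is variation in the number of receptor-bearing cells per well. Nonspecific signal often comes largely from tracer sticking to plastic, so it stays constant while cells settle during dispensing or detach during washing. Remix the suspension before each plate, coat with poly-D-lysine, wash gently, and aim for 80 to 90% confluence.

Next comes timing, because specifically bound tracer dissociates after washing. Stagger the plates so that each reaches equilibrium and is read after the same short delay, and wash with cold buffer. Temperature differences also change binding and internalisation, especially with agonist tracers, so equilibrate plates unstacked and use an antagonist tracer if possible.

To distinguish these, run three plates with total and nonspecific wells, record the wash and read times, then count cells with Hoechst. If specific signal follows cell count, fix the plating and normalise to cell number. If it falls with reading delay, fix the timing. Punctate intracellular fluorescence suggests internalisation.

A small window magnifies all these errors. Use tracer near its Kd in phenol red-free buffer with 0.1% BSA, and include at least four total and four nonspecific wells per plate. If total binding remains below about twice nonspecific, move to a higher-expressing clone or a no-wash NanoBRET format.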